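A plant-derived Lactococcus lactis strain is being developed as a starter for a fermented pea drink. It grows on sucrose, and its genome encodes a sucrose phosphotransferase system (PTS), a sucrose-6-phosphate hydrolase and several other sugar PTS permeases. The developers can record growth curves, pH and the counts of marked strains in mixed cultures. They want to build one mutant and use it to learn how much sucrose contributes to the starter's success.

The design follows from what produces a growth curve. Sucrose supports growth when it both enters the cell and is broken down. Entry is the sum of flow through the dedicated permease and flow through any others that accept it. Deleting the permease removes only the first term. Because PTS specificities can overlap, the mutant may keep feeding, making a valuable pathway look nearly worthless.

Routes that deliver the same intermediate converge on one enzyme, so removing that enzyme blocks them together. Search the genome for other enzymes that could cleave sucrose or its phosphate. If there is no likely substitute, delete the hydrolase gene in frame.

Annotation cannot prove the block in this strain. Incubate washed mutant cells with sucrose as the only sugar in defined medium, beside parent and no-sugar controls. Allow about 72 hours, since slow use may take two days to appear.

Uptake continues in this mutant, so sugar phosphate may accumulate. Its response to sucrose therefore reflects any remaining nutrition minus any harm. Grow each strain in replicate broth cultures and calculate R = area under the growth curve with sucrose / area without. The parent should exceed one. A mutant above one, especially with extra acidification, probably still uses sucrose. A value within replicate variation of one suggests a clean block, and a lower value indicates inhibition. If it is lower, titrate sucrose to seek a level that helps the parent and spares the mutant.

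Exclude unrelated defects by confirming normal glucose growth and rescue by complementation. Then compete the strains with and without sucrose, providing another usable sugar. Divide the final mutant-to-parent ratio by the starting ratio. This index should be near one without sucrose. Its decline with sucrose reflects lost nutrition if the mutant is unharmed, and must otherwise be reported as lost nutrition and sensitivity combined.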